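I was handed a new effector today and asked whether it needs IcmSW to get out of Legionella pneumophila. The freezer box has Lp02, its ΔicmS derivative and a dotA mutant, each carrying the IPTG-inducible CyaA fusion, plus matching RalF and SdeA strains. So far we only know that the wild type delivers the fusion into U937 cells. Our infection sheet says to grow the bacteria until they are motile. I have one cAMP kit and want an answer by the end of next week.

What has to be true for low cAMP to mean that this effector needs the adaptors? The mutant's secretion machine must otherwise be working, and in a motile culture I can't assume that. As ΔicmS cells enter stationary phase, ClpAP degrades their coupling protein, DotL, so even adaptor-independent cargo is exported poorly. Growing both strains to the same density with equal fusion levels won't help, because only one loses DotL.

So I need younger cultures. Dot/Icm already works during exponential growth, and IPTG will supply the fusion.

First I'll sample both strains hourly from early exponential into stationary phase and blot equal cell amounts for DotL. That gives me a harvest window on our own spectrophotometer. If we have no antibody, I can locate it by following RalF export.

On assay day I'll add IPTG in early exponential phase, at a concentration giving comparable, detectable fusion bands, and induce for about 2.5 hours. That duration is a working choice, not a proven optimum. The harvest matters most: late exponential phase, density still climbing, mutant DotL still at the wild-type level. If induction would run past that point, I'll start it sooner.

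Then I'll wash the bacteria, spin equal numbers onto differentiated U937 cells, and measure cAMP after one hour. For each fusion I'll calculate:

Relative export = (ΔicmS cAMP − dotA cAMP) / (wild-type cAMP − dotA cAMP).

RalF should be near one and SdeA far lower. Only then will I read a low value for my effector as dependence. If RalF drops despite equal expression, I'll repeat with an earlier harvest.

Should doubt remain, extra DotL ought to relieve an indirect defect. I could also use DotL lacking its last 58 residues, which cannot bind IcmSW, stays stable without IcmS, and selectively impairs dependent effectors. Internal binding-site deletions wouldn't give me that stability.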